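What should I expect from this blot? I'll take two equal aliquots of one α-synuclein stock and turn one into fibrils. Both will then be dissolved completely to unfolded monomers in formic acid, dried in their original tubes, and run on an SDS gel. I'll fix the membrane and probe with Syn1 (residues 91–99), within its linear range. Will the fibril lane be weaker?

People usually worry about α-synuclein washing off the membrane, but your fixation deals with that. More interesting is your use of one epitope to compare assembled and free protein, since assembly can put a site out of reach. That is probably why some antibody fragments bind lone HIV envelope subunits yet miss the closed three-subunit form. In seeded tissue, aggregation may hide Syn1's epitope too, so apparent loss there needs confirming with a C-terminal antibody.

Concealment requires the packing to survive until the antibody arrives, however, and you are reducing both samples to unfolded monomers. Syn1 will meet the same exposed stretch in each lane.

Expect bands of about equal strength. Load equal volumes, probe with Syn1 alone as planned, and compare the background-subtracted bands directly.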